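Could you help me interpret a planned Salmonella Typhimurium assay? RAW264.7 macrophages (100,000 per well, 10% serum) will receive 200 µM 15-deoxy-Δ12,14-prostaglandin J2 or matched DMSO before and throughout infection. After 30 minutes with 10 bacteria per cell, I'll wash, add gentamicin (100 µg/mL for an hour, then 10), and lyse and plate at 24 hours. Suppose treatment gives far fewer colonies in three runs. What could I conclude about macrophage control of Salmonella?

I notice that colony counts here depend on macrophages staying intact and attached, since bacteria in leaky cells meet gentamicin and detached cells are washed away. Could the treatment remove enough cells to explain a large drop?

This prostaglandin is a reactive electrophile that modifies protein thiols. It is usually used at roughly 1–10 µM, and tens of micromolar commonly cause apoptosis. Serum binds some, but I would not expect 10% serum to protect against 200 µM for a whole day. Losing 90% of the macrophages would give roughly tenfold fewer colonies without any better killing, and losses that large are likely. Matched DMSO would not reveal the cause, and the artefact would repeat in every run.

Pretreatment could also reduce uptake, which a single 24-hour count cannot separate from killing, although I expect toxicity to dominate.

I could not conclude that macrophages control Salmonella better. The likeliest reading is that the prostaglandin destroyed the cells sheltering the bacteria. I would titrate over roughly 0.5–10 µM, measure attached viable cells and LDH release in infected wells, and compare colonies at about 2 and 24 hours. Reduced survival or replication with an intact monolayer would then support improved control, provided the compound does not inhibit Salmonella directly.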